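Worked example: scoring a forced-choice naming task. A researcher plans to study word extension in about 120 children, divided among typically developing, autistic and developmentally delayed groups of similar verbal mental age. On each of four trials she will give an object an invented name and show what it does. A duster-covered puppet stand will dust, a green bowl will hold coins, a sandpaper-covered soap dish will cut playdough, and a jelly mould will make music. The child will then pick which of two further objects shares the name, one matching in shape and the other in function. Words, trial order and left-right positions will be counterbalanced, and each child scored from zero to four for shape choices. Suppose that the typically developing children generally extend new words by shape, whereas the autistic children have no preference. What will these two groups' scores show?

The classic version of this task uses solid, unfamiliar objects with distinct outlines. It relies on the child having no name for them already, and on each test object matching in just one relevant way, so it is worth checking your materials against both requirements.

A puppet stand, a covered soap dish and a jelly mould put to odd uses are unlikely to have ready names for young children. The green bowl might, and a child who thinks of it as a bowl could take your word to mean its use or colour. However, children can accept a second name for a thing, and this is only one trial. If your typical children chose shape 75% of the time and the bowl trial fell to chance, their mean would slip from 3 to 2.75. Erasing the preference would take a strong reversal or trouble with several items.

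The duster and sandpaper also tie function to surface material, so those function matches may share texture with the named object. That would complicate saying why a child rejected shape, but you are scoring shape choices, and these objects still have definite outlines. Demonstrating a function may likewise soften a shape preference, particularly in older children. Your supposition, though, is that shape generally governs their choices, and nothing here forces them to abandon it. A look at the four items separately would reveal any that behaved oddly.

You should therefore see the typically developing group averaging above the chance score of two, roughly three if they choose shape three times in four, and the autistic group averaging about two. Individual autistic children will scatter: with independent, even choices, about 38% will score two, half will score one or three, and about 6% will fall at each extreme. With around 40 children per group, a gap approaching one point should be clear, showing a shape bias in the typical group and no overall preference in the autistic group.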